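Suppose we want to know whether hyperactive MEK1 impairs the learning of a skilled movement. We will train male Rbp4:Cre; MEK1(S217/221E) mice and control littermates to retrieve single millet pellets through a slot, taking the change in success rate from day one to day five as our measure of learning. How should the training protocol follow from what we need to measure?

A learning curve comes from a mouse hungry enough to reach and healthy enough to finish training. Ordinary mild restriction supplies hunger, but anecdotal experience says these mutants can sicken and die under it. Rbp4:Cre also recombines in their livers, which are enlarged, though the deaths remain unexplained.

We therefore want little deprivation while preserving learning. Removing food for 2-4 hours before one daily 5-minute session achieves that, without any proven gain in survival. Use it for both genotypes, check weight and condition daily, and stop fasting mutants that sicken.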